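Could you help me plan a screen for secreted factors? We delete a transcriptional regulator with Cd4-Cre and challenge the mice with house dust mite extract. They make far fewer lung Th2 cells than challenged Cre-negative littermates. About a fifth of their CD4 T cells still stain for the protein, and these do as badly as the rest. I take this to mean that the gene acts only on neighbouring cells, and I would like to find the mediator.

Hold the screen. Th2 cells supply IL-4 for each other's differentiation, so your undeleted minority may lack that signal even if the gene acts intrinsically.

Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 wild-type and CD45.2 mutant marrow, raising gene-sufficient cells to about 60%. Challenge after at least eight weeks, and compare the donors' GATA3+ IL-4+ frequencies within each mouse. Wild-type cells must respond robustly; otherwise, lower the mutant share. If mutants still lag, pursue an intrinsic mechanism. If both respond normally, your screen makes sense.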